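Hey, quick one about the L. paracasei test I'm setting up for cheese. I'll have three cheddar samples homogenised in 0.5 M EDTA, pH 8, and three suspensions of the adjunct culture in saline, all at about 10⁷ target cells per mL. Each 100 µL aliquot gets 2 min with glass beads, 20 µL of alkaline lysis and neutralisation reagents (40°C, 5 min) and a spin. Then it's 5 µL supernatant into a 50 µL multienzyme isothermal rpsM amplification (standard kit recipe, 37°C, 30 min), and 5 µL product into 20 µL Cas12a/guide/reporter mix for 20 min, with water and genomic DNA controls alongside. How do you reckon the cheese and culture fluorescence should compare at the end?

The cultures and genomic DNA should glow, but the cheese will probably look like the water control, because of EDTA carryover. Lysis only dilutes 0.5 M to roughly 0.4 M, leaving about 40 mM in the amplification. A standard kit supplies around 14 mM magnesium, which EDTA binds one to one, and calcium from the cheese is unlikely to soak up enough to rescue it. Spinning won't remove dissolved EDTA, so there will be no amplicon to activate Cas12a, despite equal cell numbers.

Pellet the cells and wash them twice in saline before bead beating, then spike one cheese extract with genomic DNA to confirm that the inhibition has gone.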